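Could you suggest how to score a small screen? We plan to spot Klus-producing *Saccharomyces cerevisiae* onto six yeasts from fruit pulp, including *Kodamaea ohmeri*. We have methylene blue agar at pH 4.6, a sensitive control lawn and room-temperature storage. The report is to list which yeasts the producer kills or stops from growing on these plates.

The customary scores all depend on one kind of effect, and tests like that can miss something together. For this to mislead, though, your question must extend beyond what they detect. It does when people ask about any response, because *K. ohmeri* can form a late white halo of elongated cells without clearing, staining or losing viability.

Your report concerns only killing and inhibition, which are exactly what these scores measure. Use the conventional method. Spot the producer on replicate lawns, read them around day five, and confirm that the sensitive control is killed. Record clear zones as inhibition and blue staining as death, and label negatives "no killing or inhibition detected".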